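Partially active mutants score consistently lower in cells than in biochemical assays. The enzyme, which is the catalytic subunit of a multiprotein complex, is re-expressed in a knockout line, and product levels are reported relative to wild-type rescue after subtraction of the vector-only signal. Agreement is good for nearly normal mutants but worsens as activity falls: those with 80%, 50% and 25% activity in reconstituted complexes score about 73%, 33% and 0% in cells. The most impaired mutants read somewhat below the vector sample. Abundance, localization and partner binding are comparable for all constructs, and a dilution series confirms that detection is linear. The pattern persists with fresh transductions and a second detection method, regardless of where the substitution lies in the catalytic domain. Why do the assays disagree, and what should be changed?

The likeliest explanation is that vector-only is the wrong zero. A paralog probably occupies the complex in the knockout and makes some product. Any re-expressed subunit, active or not, displaces it, so you subtract a background that the rescued cells no longer have.

Your numbers fit this closely. If vector gives 25% of the wild-type signal and that contribution disappears on rescue, the score becomes (activity minus 25)/75. Activities of 80%, 50% and 25% then give 73%, 33% and 0%, and a dead enzyme should give about minus 33%. A simple activity threshold or rapid product turnover would not explain readings below vector.

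I would make these changes, in order:

1. Reanalyze the existing data without vector subtraction, removing only the technical blank. The cellular percentages should move close to the biochemical ones.

2. Use a catalytically dead, assembly-competent subunit as zero, ideally checking two different active-site mutants. Calculate 100 × (mutant minus dead)/(wild type minus dead), and report vector separately. Keep expression matched, since displacement depends on dose.

3. Test the source of the background by depleting or selectively inhibiting the candidate paralog. The vector signal should fall toward the dead-mutant level, closing the gap between them.

4. Check displacement directly by immunoprecipitating a shared partner. Less paralog should come down after expression of either wild type or dead enzyme, and titrating up the dead enzyme should progressively lower product.

5. If there is no plausible paralog, check the knockout for a truncated or exon-skipped protein that retains activity, which could be displaced in the same way. If that is absent too, test whether the inactive complex shields substrate from an unrelated enzyme.

A double knockout would give the cleanest assay, or acute paralog depletion if losing both is lethal. Otherwise, your present line with the dead-enzyme baseline should serve well. Avoid calling the 25% mutant null, or treating below-vector values alone as evidence of dominance over the wild-type allele.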